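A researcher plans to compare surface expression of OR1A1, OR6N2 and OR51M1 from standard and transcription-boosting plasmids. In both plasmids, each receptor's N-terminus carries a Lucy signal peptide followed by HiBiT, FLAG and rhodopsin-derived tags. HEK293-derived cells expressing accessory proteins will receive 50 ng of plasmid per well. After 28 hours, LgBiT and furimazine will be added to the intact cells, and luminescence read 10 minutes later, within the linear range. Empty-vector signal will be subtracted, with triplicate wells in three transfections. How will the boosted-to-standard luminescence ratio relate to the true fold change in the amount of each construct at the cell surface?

I first want to know whether light stays proportional to exposed tag. Roughly 30,000 cells with 1,000 to 100,000 surface receptors each would give 0.5–50 pM HiBiT in 100 μl. LgBiT is typically supplied at around 100 nM, against a dissociation constant near 1 nM, so it won't run out. Binding takes minutes, and any incomplete labelling should affect both plasmids similarly.

Could I be seeing intracellular receptor? Olfactory receptors are often retained in the ER, but LgBiT doesn't cross intact membranes, and the retained tag faces the ER lumen. If a tenth of the receptor reached the surface and 1% of the internal pool became exposed through damage, that would add roughly 9%, partly cancelling in the ratio. Serious distortion would need very poor trafficking or substantially more death with boosting, which nothing here indicates.

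I also wonder whether HiBiT impairs receptor function. It might affect odorant responses, but the quantity sought is surface abundance of the tagged construct, and the tags are identical in both plasmids.

I therefore expect the background-subtracted ratio to approximate the true surface fold change for each receptor, so threefold more light means about threefold more surface construct per well. The ratio will be least precise where the standard signal barely exceeds empty vector.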